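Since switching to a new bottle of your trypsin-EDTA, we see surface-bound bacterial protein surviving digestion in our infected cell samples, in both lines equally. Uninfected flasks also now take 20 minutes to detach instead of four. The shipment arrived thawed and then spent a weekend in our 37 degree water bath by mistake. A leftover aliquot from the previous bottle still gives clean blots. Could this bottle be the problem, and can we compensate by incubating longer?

Yes, this bottle is almost certainly the problem, and we recommend replacing it rather than incubating longer. Trypsin digests itself at 37 degrees, so a weekend in the bath would destroy much of its activity. Slow detachment, incomplete digestion in both lines and clean blots with the old aliquot all fit.

Longer incubation may eventually lift the cells, but it won't reliably remove surface protein. It also gives cells time to leak or degrade the protein you want to measure. Please repeat experiments that used this bottle, since surviving surface protein will inflate the apparent intracellular signal.

Send us the lot and order numbers and mention that the shipment arrived thawed, so we can look into a replacement. Meanwhile, save your old aliquot for the infection samples. Any fresh trypsin-EDTA of the same concentration should also work.

When the new bottle arrives, thaw it overnight at 2 to 8 degrees, freeze single-use aliquots at minus 20, and warm only what you need just before use. Test it on an uninfected flask after a calcium- and magnesium-free PBS rinse, expecting detachment in about four minutes, then compare one infected sample against the old aliquot. If a properly stored bottle is also slow, let us know so we can investigate the lot.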